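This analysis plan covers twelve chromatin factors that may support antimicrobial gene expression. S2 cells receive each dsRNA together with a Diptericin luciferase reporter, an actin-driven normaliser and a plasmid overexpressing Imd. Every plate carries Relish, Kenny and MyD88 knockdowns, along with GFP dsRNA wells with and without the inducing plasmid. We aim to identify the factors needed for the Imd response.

Relish will serve as the blocking control, as is standard. Its interpretation becomes ambiguous with Spätzle-induced Drosomycin in S2 cells, which can need Relish and Dorsal without upstream Imd components. Evidence for that is mixed and should be checked locally before running such an assay. Our stimulus is Imd itself and our promoter is Diptericin, so no change is needed.

We will report each reporter-to-normaliser ratio as a percentage of the induced GFP ratio. Plates will pass if Relish and Kenny knockdowns suppress induction and MyD88 knockdown spares it. Factors whose silencing reproducibly lowers activity will advance.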